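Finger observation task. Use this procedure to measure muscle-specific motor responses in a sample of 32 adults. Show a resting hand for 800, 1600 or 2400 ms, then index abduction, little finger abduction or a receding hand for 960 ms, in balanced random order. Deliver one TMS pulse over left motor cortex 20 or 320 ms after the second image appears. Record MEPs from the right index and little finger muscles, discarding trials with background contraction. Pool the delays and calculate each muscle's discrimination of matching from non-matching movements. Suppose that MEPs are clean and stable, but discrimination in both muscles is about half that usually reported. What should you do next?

An MEP reports corticospinal excitability at about the moment of the pulse, so I need to ask what the motor system knows by then. Visual signals take roughly 50 ms to reach visual cortex, and muscle-specific effects of an observed action generally emerge around 200 ms or later. At 320 ms, the movement can influence the matching muscle. At 20 ms, the motor cortex has effectively seen only the resting hand, and random ordering prevents it from anticipating which finger will move.

Those early trials will give perfectly clean MEPs with an expected discrimination of zero. If they make up half the data, pooling halves the mean difference while leaving the variability about the same. A normal d-prime of 0.4, for example, would become roughly 0.2, which matches the shortfall in both muscles.

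I might wonder whether facilitation builds or fades later, between 320 and 640 ms, but no pulse samples that interval. Weak attention could also reduce discrimination, but it would lower the 320 ms value itself, and I do not need it to explain the halving.

My next step is to reanalyse the existing data by delay, after confirming the image and pulse timing. I expect about zero at 20 ms and roughly the usual value at 320 ms. I would use the 320 ms trials as the measure and treat the 20 ms trials as an early baseline. For further sessions, I would put the pulses at about 320 ms or somewhat later. Only if the 320 ms value is also low would I investigate attention or the stimuli.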